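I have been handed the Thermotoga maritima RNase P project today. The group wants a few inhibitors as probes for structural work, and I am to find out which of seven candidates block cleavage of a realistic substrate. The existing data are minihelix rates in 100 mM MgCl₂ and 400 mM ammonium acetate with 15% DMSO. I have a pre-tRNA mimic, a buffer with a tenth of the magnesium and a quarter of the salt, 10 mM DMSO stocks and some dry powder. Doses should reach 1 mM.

Before touching the powder, I need to titrate DMSO against the mimic in its own buffer. I will use 0, 0.5, 1, 2, 5 and 10%, and accept only levels where the initial rate divided by the solvent-free rate stays near one.

The old 15% is no reassurance. Bacterial RNase P can handle 30% with a minihelix and plentiful ions, yet only about 2% under conditions like my new ones. I cannot assume that exact limit for this enzyme, but I expect a slowdown.

My top dose needs 100 × 1 mM / 10 mM = 10% DMSO. If that passes, I will keep it. Getting down to 2% would take 50 mM stocks, so my likelier route is powder dissolved in PEG 200, used at 10% final, with its own solubility check and titration.

I will choose linear-phase time points in whichever solvent I adopt and retain solvent-free wells, since vehicle normalization would mask a struggling enzyme. Candidates then need gel and binding confirmation. If DMSO later damages our crystals, I can try soaking from stocks in 50% PEG 400.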